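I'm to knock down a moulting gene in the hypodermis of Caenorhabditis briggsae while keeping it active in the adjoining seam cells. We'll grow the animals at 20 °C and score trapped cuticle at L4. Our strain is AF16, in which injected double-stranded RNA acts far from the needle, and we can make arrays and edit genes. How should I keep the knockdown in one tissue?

I'd be making a potentially mobile signal right beside the cells I want to spare, and my instinct is to block its movement first. But knowing that a route exists doesn't tell me whether a particular source sends enough along it to matter.

Injection shows that the route exists. My source would be a hairpin transcribed in the hypodermis. If I equate the two, I may overestimate seam silencing and spend months on a transport mutant I don't need.

In C. elegans, an intron-spaced hairpin driven by a dpy-7 promoter, apparently dpy-7syn1, can strongly silence hypodermal GFP without visibly dimming the seam, despite intact systemic RNAi. Nobody knows why. The evidence is thin, and other labs see spread from other tissues, so for briggsae this is only a possibility to test.

I'll start in AF16 with dpy-7syn1, since the native elegans promoter is weakly active in dividing seam cells. After confirming where it's expressed in this species, I'll use it to drive a GFP hairpin against reporters in both tissues, marking carriers in red. I'll set each tissue's exposure on non-carrier siblings and keep it for carriers. If the seam dims, I'll retest in a sid-1 mutant to separate transport from promoter leakage. If only the hypodermis dims, I'll build the moulting-gene hairpin in the ordinary strain.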